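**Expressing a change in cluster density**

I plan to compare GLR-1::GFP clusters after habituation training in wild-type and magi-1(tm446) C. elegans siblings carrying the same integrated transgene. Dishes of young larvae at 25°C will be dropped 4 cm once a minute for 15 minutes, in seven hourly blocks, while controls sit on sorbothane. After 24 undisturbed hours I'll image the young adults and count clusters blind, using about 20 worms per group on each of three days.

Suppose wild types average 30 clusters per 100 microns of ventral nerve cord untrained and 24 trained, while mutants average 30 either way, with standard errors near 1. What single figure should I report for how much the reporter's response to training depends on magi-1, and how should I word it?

I'll follow the tagged receptor from synthesis to count. The transgene probably makes more than the native gene does, so could surplus protein create the effect? It would have to alter the training response differently in the two genotypes. With the same integrated transgene and equal untrained densities, that seems unlikely, and my claim concerns the reporter anyway.

Next, the receptor travels along the cord, where it can cluster, disperse, enter endosomes or be degraded. My count includes bright internal clusters and misses diffuse protein, so I should call it cluster density. Finally, I divide by length. Could growth alone turn 30 into 24? Trained cords would need to be 25% longer, in wild types only, which is implausible in stage-matched adults.

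I'd therefore report the difference between the training effects, (24 − 30) − (30 − 30), or −6 clusters per 100 microns. Four independent standard errors near 1 combine to about 2, with the final interval coming from the genotype-by-training interaction in a model including day. I'd write: "Training reduced GLR-1::GFP cluster density by 6 more clusters per 100 microns in wild types than in magi-1(tm446) mutants (approximate 95% confidence interval, 2 to 10), with a 20% fall in wild types and no detectable change in mutants."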